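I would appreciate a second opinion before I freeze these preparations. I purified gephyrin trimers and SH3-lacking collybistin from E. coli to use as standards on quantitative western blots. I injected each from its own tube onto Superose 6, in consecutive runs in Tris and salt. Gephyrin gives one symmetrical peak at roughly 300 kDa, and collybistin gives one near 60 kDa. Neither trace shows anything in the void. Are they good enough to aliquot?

Yes, provided they also look clean on a gel. Those are the expected positions, and an empty void is what you hope to see from these stocks.

An empty void can mislead when the two proteins have been mixed to test binding. Isolated trimers fail to retain even SH3-lacking collybistin on a column, and the large assembly needs higher gephyrin oligomers or brain lipids. Your proteins were injected separately, so there was no complex to miss. The ordinary reading holds, and each preparation is a largely uniform species without detectable large aggregates.

Run the peak fractions on SDS-PAGE and pool those with a single band of the right size. Measure absorbance at 280 nm, then divide by the construct's molar extinction coefficient and the path length to obtain the concentration of protein chains. Freeze single-use aliquots. Confirm that your collybistin antibody recognizes a region outside the deleted domain, and blot a dilution series of each standard to find the range where signal is proportional to load.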